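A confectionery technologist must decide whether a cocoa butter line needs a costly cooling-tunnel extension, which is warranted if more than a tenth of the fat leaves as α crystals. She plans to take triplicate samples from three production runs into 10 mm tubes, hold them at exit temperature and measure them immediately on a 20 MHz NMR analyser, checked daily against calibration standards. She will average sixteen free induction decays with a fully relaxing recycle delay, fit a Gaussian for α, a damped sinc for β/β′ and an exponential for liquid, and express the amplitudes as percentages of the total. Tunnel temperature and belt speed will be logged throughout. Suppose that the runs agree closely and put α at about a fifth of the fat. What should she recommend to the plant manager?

The decision depends on whether the Gaussian amplitude really measures α crystals. Several possible errors are already well controlled. A fully relaxing recycle delay prevents slowly relaxing crystals from being undercounted, and sixteen scans should give ample signal from neat fat. Immediate measurement at exit temperature limits polymorphic change, and any conversion during handling would tend to remove α, so it would hardly explain a high result.

The harder problem is that the fit separates protons by mobility and dipolar coupling, which correspond only loosely to crystal form. The rotating chains of α do give a roughly Gaussian decay, while the more rigid β′ and β forms give a damped oscillation. However, those forms also contain mobile chain ends, defects and disordered surfaces, and a single damped sinc need not describe all their protons. With only a slow liquid exponential as the alternative, the fit will put much of that leftover signal into the Gaussian. Cocoa butter containing no α could therefore return a substantial apparent α fraction. Extrapolating overlapping curves back through the receiver dead time adds further uncertainty.

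Close agreement between runs cannot exclude this, because the same misassignment would recur each time. Daily standards check the instrument's response without testing the polymorph assignment. A false contribution of about ten percentage points would erase the case for the extension, and that is plausible. Real α is also plausible if the fat leaves well below its melting range, roughly the low twenties Celsius.

She should recommend deferring the purchase until one check is made: X-ray diffraction of fresh exit samples held at exit temperature, with α-rich and α-free cocoa butter references measured by both diffraction and her NMR method. The extension is warranted if that comparison confirms more than a tenth α. I am fairly confident that the present figure risks overstating α, but I cannot tell whether the true value falls below her threshold.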